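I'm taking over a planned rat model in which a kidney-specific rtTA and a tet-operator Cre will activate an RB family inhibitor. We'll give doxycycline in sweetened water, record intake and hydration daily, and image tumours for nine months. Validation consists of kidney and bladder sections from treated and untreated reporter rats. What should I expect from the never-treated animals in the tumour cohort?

The usual worry is that rats will shun medicated water and become dehydrated, but the daily records would catch that.

I'm less comfortable with counting an uninduced switch as an absent one throughout the body. Disabling something often just turns it down, and a strong enough response makes up the difference. I remember that overexpressed β2 adrenergic receptors with an "uncoupling" mutation still signal substantially, probably because abundance and amplification compensate for the defect.

In these rats the remainder would be occasional drug-independent Cre expression, and the amplification would be months of growth by permanently altered cells. Kidney and bladder sections would miss that elsewhere. I could predict healthy controls and then lose animals from both arms.

That is what happens in Pax8rtTA;TetOCre mice. Their untreated oviducts look clean, yet thymic epithelium recombines, and inhibiting the RB family enlarges the thymus until breathing fails. I can't assume that a rat transgene leaks in the same place, so I can't yet promise either outcome.

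I'll extend the tissue list to organs where RB inactivation could do damage, starting with thymus. Never-treated reporters are essential, and I'll count labelling among keratin-stained cells so that thymocytes don't dilute it. Any labelled thymus will prompt a pilot of the real genotype, on and off doxycycline, with breathing checks and thymus weights against Cre-negative littermates through nine months.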